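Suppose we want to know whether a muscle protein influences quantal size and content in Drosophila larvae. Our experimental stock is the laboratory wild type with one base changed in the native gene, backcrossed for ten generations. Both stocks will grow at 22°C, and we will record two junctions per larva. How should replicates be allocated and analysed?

Genetic background is the familiar concern, and the backcrossing addresses it.

Comparing a muscle manipulation directly with wild type can also mislead when the manipulation brings equipment that the control lacks, because the equipment's effects are credited to the gene. A muscle Gal4 driver does this: at 30°C it can reduce quantal size by 35–40% and raise content by half, creating a separate baseline.

That requires a driver, and these larvae carry only a changed base. Wild type is already the matched control.

Divide the recordings equally between the two stocks, interleaving them across several days and vials. Calculate quantal content for each junction, average within each larva, and compare mutant with wild type using larvae as the replicates.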